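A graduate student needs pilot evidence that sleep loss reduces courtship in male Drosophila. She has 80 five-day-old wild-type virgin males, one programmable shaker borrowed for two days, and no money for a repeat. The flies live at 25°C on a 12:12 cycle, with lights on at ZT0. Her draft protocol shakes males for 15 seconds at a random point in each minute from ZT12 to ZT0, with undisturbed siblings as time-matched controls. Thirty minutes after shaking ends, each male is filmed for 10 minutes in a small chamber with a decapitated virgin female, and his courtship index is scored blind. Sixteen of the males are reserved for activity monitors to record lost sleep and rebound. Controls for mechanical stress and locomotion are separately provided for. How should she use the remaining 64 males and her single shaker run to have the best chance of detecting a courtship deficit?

Male flies sleep a great deal by day as well as by night, so shaking from ZT12 to ZT0 removes only part of their daily sleep. The draft then tests them just after lights on, when the clock promotes arousal, and offers a stimulus they are strongly motivated to pursue. A single lost night might reduce courtship, but there is a real risk that the males will simply override that much sleepiness. With no repeat possible, a weak treatment is an expensive mistake.

Other worries are less pressing. Time-matched siblings remove time of day as an explanation for any difference, decapitated females minimise variation in female response, and blind scoring protects against expectation. Random timing makes the shaking harder to adapt to, and the monitors will show whether sleep was actually lost. Injury or sluggishness could mimic reduced interest, but the stress and locomotion controls already address those possibilities.

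It is tempting to hedge by trying several durations, so consider what that costs. Two groups of 32 give about an 80 percent chance of detecting a difference of 0.7 standard deviations. Four groups of 16 need a difference of about one standard deviation for the same chance, before allowing for multiple comparisons. A duration series would describe the response better, but her immediate task is to find out whether there is one. She gains more by keeping the groups large and widening the expected gap between them.

How long should the shaking last? Using the full two days would raise the risk of exhaustion and damage and leave no slack in the loan. A full day removes both the siesta and the night's sleep while preserving the planned test time. We can be reasonably confident that this builds more sleep pressure than the draft, though a courtship deficit remains an expectation.

She should randomly assign 32 males to shaking for 24 hours, from ZT0 to the next ZT0, and leave 32 undisturbed, keeping the same pulse pattern and putting the monitored flies and stress controls on the matching schedule. All should have food throughout. She should film both groups side by side at the planned 30 minutes, so that recovery sleep has little time to erase the difference.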